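What can a reference conceal? Some drugs trap topoisomerase enzymes on broken DNA. A resistant enzyme may reach half its maximum breakage at a normal dose, although that maximum has collapsed. Judged against its own plateau, it looks sensitive.

A reference can also exaggerate. In one mass spectrometric assay, phosphorus depletes lead reagent ions more than the chlorine signal, probably because the converted ions remain reactive. Chlorine divided by reagent then reads too high. Both yardsticks change with the sample.

**Exercise.**

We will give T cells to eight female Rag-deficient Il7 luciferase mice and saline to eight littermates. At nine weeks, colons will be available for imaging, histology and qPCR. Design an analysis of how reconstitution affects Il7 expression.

**Solution.** Actin RNA is the changing yardstick here. Reconstitution shrinks the overgrown epithelium, which supplies Il7 and much of the actin. Like the plateau, this reference falls with the quantity measured, so qPCR alone would miss the lost tissue. Unlike the chlorine error, a higher ratio may reflect real regulation, so keep it.

T cells can lower light while raising Il7/β-actin, apparently by consuming IL-7 and lifting receptor-dependent repression. Findings differ among labs, so test this. Measure light, epithelial cell number and Il7/β-actin at the same harvest. Divide light by cell number, both as fold changes. Hypothetically, half the light from a third of the cells means 1.5 times the output per cell, and qPCR should then rise too.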